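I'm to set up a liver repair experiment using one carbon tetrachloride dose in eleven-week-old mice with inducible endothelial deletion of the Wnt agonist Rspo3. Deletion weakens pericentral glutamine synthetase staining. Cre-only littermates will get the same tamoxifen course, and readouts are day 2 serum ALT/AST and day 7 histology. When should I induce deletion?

Tamoxifen's own liver effects are the obvious worry, but both groups share them.

More interesting is that I'm counting on altered tissue to respond, and things that look equipped can fail, as when a well-folded designed protein won't bind its target. After endothelial Wls deletion, mice can stain for the activating enzyme Cyp2e1 yet escape detectable injury, so repair studies must dose first and delete afterwards.

That trap needs a deletion that blunts the initial damage. Mine is endothelial Rspo3, which is known to affect glutamine synthetase while leaving both Cyp2e1 and injury unchanged. There will be a lesion to repair.

I'll use the usual order: induce deletion, allow about two weeks, dose both groups identically, and collect the planned blood and sections.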